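A protein simulator naturally assumes that if one model of atomic forces wins run after run, it is the better model. But those runs may all use one protein and one scoring rule. Change the protein, or score compactness instead of hydrogen bonds, and the winner can lose. Agreement among repeats tells you nothing about a choice they all share.

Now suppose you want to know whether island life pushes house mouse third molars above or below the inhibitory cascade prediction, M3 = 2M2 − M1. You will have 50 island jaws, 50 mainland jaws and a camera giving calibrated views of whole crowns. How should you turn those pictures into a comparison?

You too must choose a scoring rule, because the equation just says "size". Your jaws supply the repeats, and length or area supplies the score. If island mice have unusually slender third molars, area might suggest suppressed growth while length suggests extra growth. Pick just one, and your error bars will never warn you about the other story.

We know from one rodent species that the sign really can flip between length and area on identical teeth. We don't know that either measure is better. So record maximum length and width, in replicate, and multiply for area. In each population, calculate D = (M3 − 2M2 + M1)/M1 under both definitions, with 95% intervals for the means. Then tell your reader the direction by length and the direction by area.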